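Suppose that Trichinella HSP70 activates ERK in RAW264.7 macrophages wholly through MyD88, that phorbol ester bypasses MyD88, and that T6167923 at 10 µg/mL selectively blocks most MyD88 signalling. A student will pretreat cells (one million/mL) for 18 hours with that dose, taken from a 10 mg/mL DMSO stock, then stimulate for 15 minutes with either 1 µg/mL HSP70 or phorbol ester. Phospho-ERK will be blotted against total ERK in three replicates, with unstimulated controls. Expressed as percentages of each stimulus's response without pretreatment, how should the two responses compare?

MyD88 is an adaptor that links most Toll-like receptors to downstream kinases, including the cascade that phosphorylates ERK. Phorbol ester enters further along, activating protein kinase C and RasGRP proteins to drive Raf, MEK and ERK. Blocking MyD88 should therefore interrupt the HSP70 signal while leaving the cells able to activate ERK by the other route. Fifteen minutes is a suitable time to see both direct responses, before secreted cytokines contribute much.

The pretreated cells also receive DMSO for 18 hours, whereas the reference cells do not. Diluting 10 mg/mL to 10 µg/mL is a thousandfold step, giving 0.1% DMSO, which RAW264.7 cells ordinarily tolerate well. Both pretreated groups receive the same amount, and a general loss of cell health or ERK responsiveness would also show in the phorbol ester response. The solvent is therefore very unlikely to create or hide the expected difference.

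For each lane, the student should divide phospho-ERK by total ERK and subtract the corresponding unstimulated value. The increase after pretreatment is then expressed as a percentage of the increase produced by the same stimulus without pretreatment. This allows a fair comparison even if phorbol ester gives the much stronger band.

The HSP70 response should fall to a small fraction of its usual size, while the phorbol ester response should remain near 100%. As a rough illustration, blocking 80–90% of MyD88 signalling might leave 10–20% of the HSP70 response, although the exact figure depends on amplification within the cascade. Some residual signal is expected because the block is incomplete. Total ERK should be similar across lanes, and the selective loss of the HSP70 response would place the inhibitor's action upstream of the ERK machinery that both stimuli share.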